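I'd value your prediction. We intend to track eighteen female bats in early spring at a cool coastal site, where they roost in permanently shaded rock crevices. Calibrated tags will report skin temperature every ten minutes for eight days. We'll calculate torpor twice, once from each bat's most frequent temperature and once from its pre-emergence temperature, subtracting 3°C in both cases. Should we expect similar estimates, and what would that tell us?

Sunshine warming the tags would be the common concern, but your shaded crevices dispose of it.

What catches my eye is that both benchmarks are drawn from the process they are supposed to measure. Corrections that rest on the same faulty assumption can agree and still be wrong. In RNA sequencing, different ways of scaling a sample all assume that genes rise in step with sequencing depth, and so they can all leave false correlations.

Both of your methods assume that the chosen temperature belongs to a warm bat. Wherever both values are cold, expect both estimates to be too short, and if the two values are close, the estimates will agree. You could take that agreement as confirmation that these females use little torpor.

Early-spring females at cool sites can stay cold for days, which puts the mode inside torpor, and some show no warm skin even before flying. Use each bat's 80th percentile of all eight days, minus 3°C, because it draws on warm readings whenever they occur. It should reveal more torpor in those bats, although its advantage hasn't been quantified. Plot it on every trace to make sure that it is truly warm. If it isn't, keep the bat, but give its durations as lower bounds.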